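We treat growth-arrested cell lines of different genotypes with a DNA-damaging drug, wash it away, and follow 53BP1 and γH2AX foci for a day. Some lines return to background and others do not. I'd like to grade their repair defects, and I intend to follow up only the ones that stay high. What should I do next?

Keep the lines that returned to background, because they most need checking. Depending on genotype, these two interdependent markers can disappear with double-strand breaks still open, making a severe defect look slight.

Put every line, controls included, through a neutral comet assay at a dose that yields clear, unsaturated tails. Measure at drug removal and 24 hours later, repeating independently at least three times. Grade each by its treated minus vehicle mean tail moment at 24 hours. Wherever tails outlast foci in non-apoptotic cells, let the tails decide the grade.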